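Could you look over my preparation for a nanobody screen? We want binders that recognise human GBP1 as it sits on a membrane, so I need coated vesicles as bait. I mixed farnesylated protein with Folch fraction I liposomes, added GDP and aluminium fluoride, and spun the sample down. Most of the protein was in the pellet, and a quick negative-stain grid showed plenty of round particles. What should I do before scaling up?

Change the lipid first, because your bait is probably mostly free GBP1 polymer. Activated GBP1 can put its farnesyl groups into a bilayer or bury them in its own assemblies. With Folch fraction I it mainly does the latter, despite the negative charge. These polymers pellet and can look round, so neither observation establishes a coat.

1. Make 100 nm extruded liposomes from brain polar lipid extract. If you must keep Folch, add 25% cholesterol and use polar extract as the positive control. Adding 10% phosphatidylserine or PI(4,5)P2 does not rescue binding.

2. Combine 10 µM protein with 0.5 mg/ml liposomes in buffer containing magnesium. Activate with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature. Avoid GTP, since assembly would be transient.

3. For a binding test, place Alexa Fluor 488 near the protein's C-terminus and include 0.5% rhodamine-PE in the vesicles. Excite at 495 nm, subtract directly excited rhodamine emission, and calculate the FRET ratio I590/(I590 + I520). It should rise clearly on activation.

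4. Titrate protein to the FRET plateau, expected near 10 µM on polar extract. Repeat this for any other mixture.

5. Dilute tenfold, stain, and compare with a reaction lacking liposomes. Look for a fringe about 28 nm thick following each vesicle. Search the gaps too, where free polymers appear as roughly 59 nm discs with a hub and ring, or as stacks striped about every 8 nm. Stain may shift these cryo-EM dimensions.

Scale up only when FRET and images agree, or you may select nanobodies against the wrong assembly. Evidence for this lipid preference is limited and results differ between labs, so put your present Folch batch through the same tests.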